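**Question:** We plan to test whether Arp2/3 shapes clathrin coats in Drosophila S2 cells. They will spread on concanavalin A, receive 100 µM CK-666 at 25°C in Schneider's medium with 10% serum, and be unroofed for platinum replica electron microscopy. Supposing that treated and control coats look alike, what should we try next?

**Best answer:** Before changing targets, notice that you would be counting an inhibited activity as zero without measuring it. Inhibition often leaves a remainder, and if that suffices for the job, the target looks unnecessary. In mouse retina, a standard receptor-blocking cocktail can let darkness signals through, probably because one receptor type is incompletely blocked, and other pathways may get the credit.

Surviving branched actin could likewise make your coats seem independent of Arp2/3. Adherent mammalian cells keep plenty of it despite CK-666 when in 2–10% serum. For fly cells this is only a suspicion, so first score the fraction of coats touching branched networks in your micrographs. If those remain common, the negative result is inconclusive.

Then pilot the mammalian regimen in your own medium: about 18 hours in 0.1% serum, followed by 200 µM drug for 4 hours, still in 0.1%. Compare with equally starved DMSO controls, since starvation may itself alter coats. Score again, and interpret shapes once most treated coats lack branches while controls keep them.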